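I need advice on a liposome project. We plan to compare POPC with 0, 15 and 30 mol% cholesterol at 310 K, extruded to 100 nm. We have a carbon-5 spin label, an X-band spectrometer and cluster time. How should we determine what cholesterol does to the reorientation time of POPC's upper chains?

Your instrument sees a guest molecule, while your question concerns its surroundings. Changing the composition can alter their relative speeds, even when they remain similarly aligned. The label might therefore exaggerate any slowing of POPC.

This can happen in simulated fluid DPPC. Cholesterol markedly orders the upper chain and roughly doubles the nitroxide's correlation time, but barely changes the host's. A cone model with unchanging diffusion misses in the other direction, predicting faster relaxation. With the cause unknown and findings mixed between labs, POPC needs its own check.

Simulate all three compositions. Calculate second-rank correlation functions for the cross product of the host's sn-2 carbon-5 C–H bonds, and for that of the label's N–C bonds. Fit each curve's plateau for order and its decay for time. Test the simulated label against your spectra, and the host times against NMR relaxation.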